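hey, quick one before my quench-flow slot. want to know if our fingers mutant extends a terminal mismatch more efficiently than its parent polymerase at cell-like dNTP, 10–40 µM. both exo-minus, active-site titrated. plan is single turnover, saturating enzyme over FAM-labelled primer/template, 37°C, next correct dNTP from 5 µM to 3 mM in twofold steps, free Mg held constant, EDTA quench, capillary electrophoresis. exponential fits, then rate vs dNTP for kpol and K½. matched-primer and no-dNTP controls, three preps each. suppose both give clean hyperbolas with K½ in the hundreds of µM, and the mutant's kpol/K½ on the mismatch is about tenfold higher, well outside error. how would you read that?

The first question is whether kpol/K½ describes the concentrations of interest. With K½ in the hundreds of micromolar, 10–40 µM lies on the nearly linear part of both hyperbolas, where the rate is approximately kpol/K½ times the dNTP concentration. As a rough example, a K½ of 300 µM makes that approximation only about 13% high at 40 µM. The titration also covers this range directly.

EDTA removes free magnesium but may let tightly enclosed nucleotide finish reacting. That could affect which microscopic step kpol represents, but such complexes were already committed to extension, and mismatch extension is usually slow compared with quenching. Likewise, K½ need not be a true dissociation constant for the ratio to measure efficiency.

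Millimolar dNTP binds magnesium, which the plan already compensates for. It also adds ionic strength and traces of pyrophosphate or other nucleotides, but these matter most at the top of the titration and are unlikely to create a tenfold difference in initial slope. FAM could alter DNA binding, although both enzymes see the same label and saturation removes differences in occupancy. Proofreading and unequal active fractions are addressed by the exo-minus backgrounds and active-site titration.

Some sequences allow extension through a slipped primer/template. That would change the route without undoing the observation that this mismatched end gets extended faster. The mutant might also be faster on every substrate, which the matched-primer comparison addresses. That matters for a claim about discrimination, whereas the question here concerns absolute efficiency.

None of these risks calls for a change, so go ahead as planned. The result would support, with high confidence, that the DNA-bound mutant extends this mismatch roughly tenfold more efficiently than its parent at 10–40 µM dNTP, in this sequence context and without proofreading.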